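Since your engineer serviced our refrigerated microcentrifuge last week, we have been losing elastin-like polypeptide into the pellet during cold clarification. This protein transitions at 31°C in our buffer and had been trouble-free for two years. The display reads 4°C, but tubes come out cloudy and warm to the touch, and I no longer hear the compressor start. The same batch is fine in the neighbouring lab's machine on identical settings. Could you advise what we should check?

The most likely explanation is that the cooling is not running, so please stop using the centrifuge for cold work and have us back to inspect it. An uncooled rotor can exceed 31°C during a fast spin, which would make your protein cloud and pellet. The result next door clears your batch and method.

There are three causes to consider, likeliest first:

- The compressor or its relay may have been left disconnected, or a fuse may have blown. The 4°C you see could simply be the set value. This needs an engineer, so please leave the panels on.
- The temperature sensor may be displaced, faulty or miscalibrated, telling the controller that the chamber is already cold. We would need to reseat, recalibrate or replace it.
- Cooling may have been disabled in the settings or left in service mode. Check the menu against the manual, then switch off for five minutes and restart.

To tell these apart, leave the machine off with the lid open until it reaches room temperature, then switch on and display the actual temperature. A reading near 4°C points to the sensor. If it reads correctly, close the lid and run the precool programme for 15 minutes. With the settings correct, a silent compressor points to its supply or controls. Switch off at once if you hear repeated clicking or smell burning.

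Please send us those observations, any error codes, the serial number and the service report number. After the repair, precool the machine, spin balanced tubes of chilled water at your usual settings and measure them immediately. They should be within a few degrees of 4°C.

Meanwhile, use your neighbour's machine and keep any affected pellets, because the transition is reversible. Resuspend them in cold buffer, leave them on ice for 30 to 60 minutes with occasional mixing, and clarify again. Most of the protein should return to the supernatant.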